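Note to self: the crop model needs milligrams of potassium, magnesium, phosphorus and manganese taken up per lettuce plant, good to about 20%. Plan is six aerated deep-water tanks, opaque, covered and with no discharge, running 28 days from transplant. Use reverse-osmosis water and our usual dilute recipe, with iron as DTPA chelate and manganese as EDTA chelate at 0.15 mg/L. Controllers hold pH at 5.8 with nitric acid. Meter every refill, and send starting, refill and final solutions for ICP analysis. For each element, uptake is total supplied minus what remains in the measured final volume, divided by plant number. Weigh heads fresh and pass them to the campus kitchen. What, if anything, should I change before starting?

A solution balance counts everything that leaves the water as uptake, so we need to compare what a plant takes with what could disappear elsewhere. Suppose a lettuce reaches 10 grams dry weight. It might contain 500 milligrams of potassium, 60 of phosphorus, 30 of magnesium and only half a milligram of manganese. Your tolerances are then about 100, 12, 6 and 0.1 milligrams.

With perhaps ten liters of dilute solution supplied per plant, those withdrawals are substantial fractions of the supply. Even manganese falls by a third of its 1.5 milligrams, so errors of a few percent in ICP and volume are tolerable. Evaporation removes no minerals, and the covers should suppress algae.

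Could the major nutrients settle out? Dilute solution at pH 5.8 is unfavorable for calcium phosphate precipitation, and DTPA keeps most iron away from phosphate. Even a tenth of a gram of bacteria per plant would hold only a few milligrams of phosphorus and less potassium or magnesium. Those three balances look safe.

Manganese oxidation by air alone is far too slow at this pH to matter. However, microbes on roots, walls and airstones can catalyze it, and the insoluble oxide can accumulate well beyond their nutritional needs. Acidity discourages this without excluding it. EDTA gives only partial protection, because calcium is hundreds of times more abundant and competes for it, as do zinc and iron. Losing just four micrograms per plant per day would use up your whole allowance in 28 days. That deposit could go unnoticed, and all six tanks could agree while overstating uptake.

Keep the solution balance for potassium, magnesium and phosphorus, but take manganese from tissue. Before the heads go to the kitchen, retain two or three plants per tank, then dry, weigh and digest them for ICP. Analyze their roots separately after a brief reducing wash, so that surface oxide is not counted as absorbed manganese. I am confident in the balance for the three major nutrients. Manganese deposition is only a plausible risk, but the margin is tiny, and you cannot recover the answer once the heads are eaten.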